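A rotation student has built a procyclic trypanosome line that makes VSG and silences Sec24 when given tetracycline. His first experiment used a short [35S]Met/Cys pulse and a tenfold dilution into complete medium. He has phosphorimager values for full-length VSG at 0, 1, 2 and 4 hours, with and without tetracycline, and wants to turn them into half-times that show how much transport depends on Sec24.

Radioactive full-length VSG is created by translation and removed when it reaches the surface and is cleaved. Call its signal P, the released signal R, and the rate of labeling s. Then

dP/dt = s − kP and dR/dt = kP.

The familiar solution, P(t)/P(0) = exp(−kt), requires s = 0 throughout the chase. Dilution does not guarantee this, because some lines of this type incorporate label for up to 30 minutes more. Early loss is then hidden and P(0) is too small a reference. A fifth more label would lengthen the time to half the starting signal by roughly a quarter.

Adding the equations supplies a test: d(P + R)/dt = s. He should immunoprecipitate cells and medium at 0, 5, 10, 20 and 30 minutes, using induced and uninduced cultures with and without cycloheximide. A growing sum means that labeling persists, and a shrinking one suggests degradation or poor recovery. The effect is neither universal nor well replicated, so a level drug-free sum lets him keep his original chase.

Otherwise he must force s to zero at the start. Moving the reference to the peak is inferior, since s = kP there and both labeling and transport are still running. He should try 10–100 µg/mL final cycloheximide and put the lowest effective dose into prewarmed complete medium. After labeling for about 15 minutes at 10⁸ cells/mL, he adds nine volumes, mixes, and chills the first sample at once, handling both cultures alike.

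P should now fall from the outset as R grows. Fitting exp(−kt) to four-hour chases from three biological replicates gives ln(2)/k and its confidence interval. That half-time combines ER exit, delivery and cleavage, and is imprecise beyond four hours. Finally, the drug might change k itself, so he should compare late decay with and without it before drawing comparisons with drug-free measurements.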